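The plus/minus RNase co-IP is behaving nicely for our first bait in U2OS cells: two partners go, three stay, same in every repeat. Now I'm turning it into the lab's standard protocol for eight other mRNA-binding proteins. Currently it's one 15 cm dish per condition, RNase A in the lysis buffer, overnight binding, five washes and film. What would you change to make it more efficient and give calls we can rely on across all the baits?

I'd move the RNase step onto the beads. Do one IP per bait, bind for two hours, wash three times, then split for 15 minutes at 25 °C with or without RNase A (100 µg/mL) plus T1. Wash twice more. This halves your dishes and gives both arms identical starting material. Keep the supernatants, where released partners should appear.

Replace film with fluorescent detection in the linear range, and normalize each partner to recovered bait.

Use three biological replicates and preset cutoffs, such as under 30% retained for RNA-dependent, over 70% for resistant, and partial in between. Include IgG, a known sensitive partner and an RNA digestion check.

Compact mRNPs may shield their RNA until salt loosens them, so retest resistant partners, including your three, by digesting at 450 and 600 mM NaCl. Score only where a salt-matched no-RNase control retains the partner.

First confirm that your original bait gives the same five calls at normal salt, keeping lysate digestion for ambiguous partners.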